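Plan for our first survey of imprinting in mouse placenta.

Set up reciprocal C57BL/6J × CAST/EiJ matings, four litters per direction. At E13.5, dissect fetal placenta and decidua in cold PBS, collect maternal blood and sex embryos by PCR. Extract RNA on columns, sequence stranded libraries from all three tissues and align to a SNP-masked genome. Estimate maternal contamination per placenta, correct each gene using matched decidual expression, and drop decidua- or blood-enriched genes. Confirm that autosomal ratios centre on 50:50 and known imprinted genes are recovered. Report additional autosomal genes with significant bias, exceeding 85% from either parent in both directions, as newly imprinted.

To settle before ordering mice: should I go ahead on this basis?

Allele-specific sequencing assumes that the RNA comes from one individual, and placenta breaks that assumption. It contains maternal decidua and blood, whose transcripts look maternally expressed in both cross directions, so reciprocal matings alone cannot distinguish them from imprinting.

Your correction handles this if the contaminating cells resemble the tissues you sequence. But which maternal cells actually come away with the placenta? They will largely be those interlocked with invading trophoblast, a specialized layer forming little of the bulk decidua. Their characteristic genes could pass the enrichment filter and receive too little correction.

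Would the threshold stop them? A biallelic gene reads 85% maternal when maternal cells supply 70% of its transcripts, which a few cells can do if they express it strongly and fetal cells weakly. Such genes would barely move the overall 50:50 ratio, yet could dominate a short list of discoveries. The error only ever favours the mother.

I would order the mice and report qualifying paternal genes, but describe new maternal candidates only as maternally biased in the tissue. Call them imprinted only after the bias persists in cultured trophoblast free of maternal cells. Expression in trophoblast alone would not show which allele it uses.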